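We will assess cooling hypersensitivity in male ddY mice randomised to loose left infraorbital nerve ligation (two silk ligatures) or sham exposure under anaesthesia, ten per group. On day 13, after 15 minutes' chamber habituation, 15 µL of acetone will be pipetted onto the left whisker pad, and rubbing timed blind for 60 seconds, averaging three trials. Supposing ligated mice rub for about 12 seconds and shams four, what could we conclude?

Let's start with what the mouse feels. Acetone evaporates and briefly cools the whisker pad, which the infraorbital nerve supplies. Loose ligation leaves many fibres conducting, and by day 13 we expect neuropathic hypersensitivity to be established and acute surgical soreness to have largely settled.

We should ask whether something besides cooling provokes the rubbing, since acetone also smells, wets the fur and touches the skin. Shams receive all of that, and their whole response is four seconds. Ligated mice could be more sensitive to the touch itself, but a gently delivered 15 µL drop weighs only about 12 mg and lands in a moment, whereas the cooling lasts for seconds. Contact may contribute, but it is unlikely to supply eight extra seconds.

We might also wonder about spontaneous face grooming, which nerve injury can increase. To explain our gap, ligated mice would need to spend an extra 13% or so of their time rubbing without any stimulus, across three separate trials and after habituation. Spontaneous bouts are intermittent, and a rough expectation is an excess of a second or two per minute. That could trim the evoked difference without removing it.

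So, provided the difference holds across animals, with each mouse's average as one observation, we can conclude that ligation produces cooling hypersensitivity in the injured whisker pad of male ddY mice at day 13. The roughly threefold increase in acetone-evoked rubbing over sham is the expected behavioural sign of trigeminal cold allodynia.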